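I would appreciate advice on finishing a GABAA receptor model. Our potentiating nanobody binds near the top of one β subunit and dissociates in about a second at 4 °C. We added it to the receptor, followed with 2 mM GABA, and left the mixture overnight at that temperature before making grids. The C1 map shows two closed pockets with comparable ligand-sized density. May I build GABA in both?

Yes, go ahead. A potentiator added ahead of agonist may remotely hold the contacted subunit's pocket shut and empty, but that trap depends on freezing the sample before agonist has had a chance to enter. Your nanobody lets go within seconds and the mixture stood overnight, so GABA had ample opportunity to equilibrate, whichever went in first. Fit one molecule into each density, refine, and inspect the contacts and neighboring side chains as you normally would. You do not need new grids with the additions reversed.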